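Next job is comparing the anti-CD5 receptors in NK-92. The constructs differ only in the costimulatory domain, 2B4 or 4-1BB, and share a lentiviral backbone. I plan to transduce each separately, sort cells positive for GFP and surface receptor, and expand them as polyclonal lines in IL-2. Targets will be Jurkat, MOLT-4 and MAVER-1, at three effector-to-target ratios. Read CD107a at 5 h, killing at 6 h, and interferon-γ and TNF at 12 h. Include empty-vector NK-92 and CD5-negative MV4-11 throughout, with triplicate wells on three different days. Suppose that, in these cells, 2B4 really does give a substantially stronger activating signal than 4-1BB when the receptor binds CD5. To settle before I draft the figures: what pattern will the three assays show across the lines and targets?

CD5 binding triggers the receptor, which drives degranulation (CD107a), target lysis and cytokine release on top of NK-92's natural activity. Jurkat, MOLT-4 and MAVER-1 all carry CD5. NK-92 lacks it, so fratricide should not interfere.

Could the lines differ through transduction alone? That would need a large, consistent difference in receptor expression. A shared backbone and sorting for surface receptor limit this, and polyclonal lines average out insertion effects, so it is unlikely to hide a substantially stronger signal.

On all three CD5-positive targets, I expect 2B4 above 4-1BB, and 4-1BB above empty vector, for CD107a at 5 h, killing at 6 h, and interferon-γ and TNF at 12 h. Killing should rise with the effector-to-target ratio, with the clearest separation wherever lysis is below its ceiling. Empty-vector cells will show some natural killing, varying by target. Against MV4-11, all three lines should be similar in every assay, though not necessarily at zero.

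I'll group the figures by target, with the three lines side by side and each day as one replicate.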